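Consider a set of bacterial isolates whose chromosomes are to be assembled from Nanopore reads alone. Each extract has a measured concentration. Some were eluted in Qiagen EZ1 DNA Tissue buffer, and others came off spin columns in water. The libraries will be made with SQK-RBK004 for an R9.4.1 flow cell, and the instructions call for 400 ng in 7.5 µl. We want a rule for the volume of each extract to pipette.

A volume V of extract at concentration C brings two things to the transposase: V × C nanograms of DNA and V microlitres of elution liquid. Solving for mass alone gives V = 400/C, which assumes that the liquid is harmless.

For water that holds, and the ceiling L is simply the available 7.5 µl. EZ1 buffer, however, reportedly inhibits the reaction beyond 2 µl, possibly owing to sodium azide, so its L is 2 µl.

When mass and ceiling conflict, mass can give way, because about 125 ng can still yield a closed chromosome. It follows that V = min(400/C, L), with 7.5 − V microlitres of nuclease-free water added.

For EZ1 extracts, the ceiling governs below 200 ng/µl, and the delivered mass is 2C. Dilution alone therefore serves down to roughly 63 ng/µl, and perhaps lower. Far below that, raise L by transferring the DNA into water with 1× AMPure beads, then measure C again.

The 2 µl value is unconfirmed and may not transfer to other kits. Test it by barcoding several volumes alongside a bead-cleaned control.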